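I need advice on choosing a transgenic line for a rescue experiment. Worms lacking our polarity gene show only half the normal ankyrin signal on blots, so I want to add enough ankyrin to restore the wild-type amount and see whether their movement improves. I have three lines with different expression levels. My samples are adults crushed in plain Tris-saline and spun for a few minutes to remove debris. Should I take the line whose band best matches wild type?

Do not choose from those bands yet. Without detergent, a debris spin can remove a large share of ankyrin along with membranes. If that share is greater in the mutant, its total could already be normal, and your best-matching line could carry twice the intended amount. Tubulin normalization would not reveal this.

First compare wild type, the mutant and all three lines without clearing. Boil about 100 adults in 60 µl of SDS lysis and sample buffer, and load about 25 worms' worth.

Next, crush matched animals comparably, save some input, and perform your usual spin. Resuspend each pellet to its supernatant's volume, boil both in sample buffer, and load equal volumes. Check that pellet plus supernatant, P + S, approximates the input, and calculate p = P/(P + S). Use independent preparations, since the shift's size is unknown for your strains.

If the mutant total is low, choose the line that restores that total. If it is undiminished and p is higher, there is no shortage to replace, so image ankyrin against a membrane marker instead.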